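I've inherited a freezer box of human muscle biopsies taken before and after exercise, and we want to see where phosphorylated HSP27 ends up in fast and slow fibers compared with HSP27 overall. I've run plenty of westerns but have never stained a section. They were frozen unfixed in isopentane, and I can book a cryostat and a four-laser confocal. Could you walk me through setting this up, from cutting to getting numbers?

I'd stain phospho-HSP27, total HSP27, slow myosin and fiber borders together, practicing on spare tissue first. Cut 8 to 10 µm cross-sections at about -20°C without letting the blocks thaw, and put each person's before and after samples on one charged slide. Add longitudinal sections if you want to see Z-disc binding.

Dry briefly and fix in 4% formaldehyde for 10 minutes before any wash, because soluble HSP27 can leach out. Permeabilize in 0.1% Triton for 10 minutes and block in 5% goat serum for an hour. Incubate overnight at 4°C with rabbit anti-phospho-Ser82 and mouse IgG1 total HSP27, starting around 1:100, plus BA-D5 (IgG2b, slow myosin) around 1:50. Wash, add cross-adsorbed, isotype-specific secondaries at 1:500 for an hour with a 405-excited wheat germ agglutinin, then wash and mount in antifade.

Include no-primary and phosphatase-treated controls, and compare single with combined HSP27 staining to catch competition. Some total antibodies miss the phosphorylated form in fixed tissue. Yours may be fine, but if phosphatase-sensitive signal lacks total staining, keep it and try a total antibody against another epitope. If fixation weakens BA-D5, type fibers on an adjacent unfixed section.

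Image sequentially with fixed, nonsaturating settings, using 20x for intensity and 63x for location. Outline at least 50 fibers per type per biopsy in Cellpose or Fiji, counting BA-D5-negative fibers as fast and excluding freeze damage. Measure background-subtracted phospho, total and their ratio at the rim and interior, plus the fraction in puncta, detected separately in each channel. The ratio isn't the fraction phosphorylated, so treat it as an index and check its trend by western. Compare paired results with each person as the replicate.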